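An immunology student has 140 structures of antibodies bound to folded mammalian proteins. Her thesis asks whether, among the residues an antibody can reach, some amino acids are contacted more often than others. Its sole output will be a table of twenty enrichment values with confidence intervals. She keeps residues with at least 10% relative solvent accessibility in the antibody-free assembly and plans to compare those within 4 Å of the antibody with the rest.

**1. When does leaving out buried residues damage an analysis of this sort?**

It does so when the table feeds a predictor judged over every residue. Spatially summed log-odds then owe much of their performance to surface-versus-core composition, which a separate exposure term cannot fully replace. Buried residues belong in that predictor's background.

**2. Does that concern apply to her thesis?**

It does not. She is estimating preference among reachable residues, and nothing is being ranked against the core. Her exposed comparison group suits the question. Including the interior would make an amino acid such as lysine look favoured simply because it usually lies on the outside.

**3. How should she proceed?**

She should follow her plan, applying the same accessibility cutoff to both groups. After down-weighting redundant antigens and adding pseudocounts, she calculates log[p_contacted(a)/p_other_exposed(a)] for each amino acid a. Resampling whole antigen families gives intervals that respect relatedness. She should expect modest enrichments, since epitopes differ from other surface much less than surface differs from core.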